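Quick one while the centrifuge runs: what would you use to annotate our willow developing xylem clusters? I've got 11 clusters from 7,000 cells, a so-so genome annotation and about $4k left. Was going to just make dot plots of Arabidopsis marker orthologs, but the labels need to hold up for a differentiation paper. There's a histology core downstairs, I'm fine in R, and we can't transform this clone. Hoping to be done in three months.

I'd annotate against poplar wood data, including microdissected cell types, then check the key labels by RNA in situ hybridization. Poplar is a much closer reference than Arabidopsis, which normally lacks rays, and in situs give you spatial evidence without transformation.

Spend the first two weeks assigning orthologs with OrthoFinder and correlating cluster averages with public laser capture transcriptomes of poplar rays, vessels and fibers for identity, then the AspWood cryosection series for developmental stage. Keep your dot plots and poplar label transfer with SingleR or Seurat as cross-checks, since transferred labels inherit any mistakes. If many reads fall just downstream of genes, extend the 3' ends and recount first, since missing UTRs can hide good markers.

Identify those endpoints before choosing a root. In peeled stems, most initials leave with the bark, so rays can rank highest for WOX4, PXY and PIN1 and pass for cambium. This may not hold in your willow, so check that cluster for a ray match and photosynthesis genes.

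Next, choose six to eight abundant, specific markers covering vessels, fibers, rays and dividing or expanding cells. Have the core cut paraffin sections at about 10 microns, including tangential ones, since ray signal can look cambial in cross section. Use DIG probes with sense controls, targeting regions that distinguish willow's many paralogs. I'd allow roughly $3k and eight weeks, subject to their quote. Fix stems now, while the cambium is active or your matching plants are available.

If the core has no plant in situ experience, qPCR on serial tangential cryosections is a safer way to confirm stages, though it won't separate neighboring cell types. Laser capture can, if they have it. Merge clusters without distinct markers, and call unvalidated labels putative.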